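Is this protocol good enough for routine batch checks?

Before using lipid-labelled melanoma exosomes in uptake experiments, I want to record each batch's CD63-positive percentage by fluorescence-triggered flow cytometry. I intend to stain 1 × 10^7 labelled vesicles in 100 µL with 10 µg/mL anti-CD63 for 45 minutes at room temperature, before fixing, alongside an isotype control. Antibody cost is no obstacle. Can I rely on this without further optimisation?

Yes, that is the right default for comparing batches. Where the roughly fourfold CD63 undercount in 25 µL occurs, as it does with at least one melanoma line and antibody, your recipe recovers positives that doubling the antibody does not. Report the result as detectable CD63-positive vesicles, since nobody has shown that labelling is complete. Your own clone and line may tolerate 25 µL, but establishing that takes a side-by-side stain in both volumes at equal input and antibody concentration, whatever a titration suggests. As you have no need to economise, use 100 µL for every batch.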